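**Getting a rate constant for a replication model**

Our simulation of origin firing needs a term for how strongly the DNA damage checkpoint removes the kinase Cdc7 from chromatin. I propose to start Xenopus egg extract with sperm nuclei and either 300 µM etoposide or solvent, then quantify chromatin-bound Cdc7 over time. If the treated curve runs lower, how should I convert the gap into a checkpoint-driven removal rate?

**Best answer**

First establish that the gap belongs to the checkpoint. In Xenopus egg extract, that dose given with sperm produces undersized nuclei and a Cdc7 deficit that survives checkpoint inhibition. Your fit would assign the whole deficit to signaling, and the simulation would wrongly predict full recovery when signaling is switched off.

Labs have had differing results, so collect these curves before fitting:

1. Incubate sperm at 10 ng DNA/µl and 23 °C.
2. Give solvent or 300 µM etoposide at 0 or 30 minutes, each with and without 5 mM caffeine to inhibit the checkpoint.
3. At matched times from sperm addition, blot for chromatin Cdc7, its substrate Mcm4 and a checkpoint marker. Size the nuclei at 90 minutes.

If small nuclei or caffeine-resistant Cdc7 loss occur only with immediate dosing, use the 30-minute series, provided it shows checkpoint activation. If neither series has those defects, use your original one. If both do, or late dosing gives no signal, try aphidicolin with the same controls. In the series you keep, fit the checkpoint term only to loss that caffeine reverses.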